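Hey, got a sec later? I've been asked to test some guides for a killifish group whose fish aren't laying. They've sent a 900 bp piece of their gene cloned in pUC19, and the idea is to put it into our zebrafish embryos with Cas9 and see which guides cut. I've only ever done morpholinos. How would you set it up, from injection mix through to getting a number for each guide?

Sure. I'd inject the plasmid and Cas9 separately, so it isn't cut in the tube, and sequence amplicons from isolated nuclei, since cytoplasmic plasmid probably escapes editing and can hide good guides.

1. Mix Cas9 protein and guide at about 3 to 5 µM each in 300 mM KCl with 0.05% phenol red. Warm for 5 minutes at 37°C and spin hard.
2. Inject 1 nl of clean plasmid at 10 ng/µl into the cell itself, then 1 nl of Cas9 mix into cell or yolk, strictly at the one-cell stage. Do about 80 embryos per guide.
3. Include plasmid plus Cas9 without guide for background, and a tyr guide, which should give pale fish at 2 dpf.
4. At 24 hours, dechorionate and rinse three pools of 20. Homogenise each in 20 µl of ice-cold 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Pellet at 10,000 × g, then resuspend and spin through 1 M sucrose twice at 5,000 × g, all for 8 minutes at 4°C. Digest the pellet with proteinase K and heat-inactivate.
5. Amplify about 250 bp around each cut, checking that the primers give nothing from uninjected zebrafish.
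6. Get about 10,000 reads per pool and run CRISPResso2. Your number is the percentage with indels at the cut, minus background.

Treat that as a ranking, and test one supernatant to see how much isolating nuclei helped. If they only need to know which guides cut at all, digesting linearised plasmid with Cas9 and running a gel takes an afternoon, but predicts embryo editing poorly.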